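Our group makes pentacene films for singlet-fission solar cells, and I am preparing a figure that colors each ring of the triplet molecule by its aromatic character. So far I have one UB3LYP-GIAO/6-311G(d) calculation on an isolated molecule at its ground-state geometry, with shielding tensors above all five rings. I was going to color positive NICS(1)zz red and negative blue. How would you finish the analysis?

You need a third color and a second calculation. For shorter acenes, UB3LYP pushes triplet NICS(1)zz some 10–30 ppm above full π-space CASSCF, enough to turn a nonaromatic ring red. A good ⟨S²⟩ offers no protection.

CASSCF-GIAO would be my first choice, but pentacene's 22 electrons in 22 orbitals are beyond routine reach. Instead, repeat your job with UHF-GIAO, changing nothing else, because UHF generally leans toward aromaticity. From both outputs, extract the orbital −σzz at 1 Å above each center, with z perpendicular to the molecule.

Use red where both values are clearly positive and blue where both are clearly negative. Use gray, meaning probably nonaromatic, where both are near zero or modest values fall on either side of it. Leave large disagreements unassigned, and print both numbers in every ring. For gray rings, check that isotropic NICS(0) and NICS(1) are also small.

Evidence for molecules this long is thin, and the bias may shrink with size. Apply no fixed offset, and don't present the pair as strict error bars.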